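A ligand lying backwards in a modelled receptor looks like grounds for deleting the model. Yet that pocket, once emptied, can be the best at picking out active drugs, possibly because its shape suits other compounds. Requiring the familiar pose discards it untested. Any filter based on how successes usually look risks such losses.

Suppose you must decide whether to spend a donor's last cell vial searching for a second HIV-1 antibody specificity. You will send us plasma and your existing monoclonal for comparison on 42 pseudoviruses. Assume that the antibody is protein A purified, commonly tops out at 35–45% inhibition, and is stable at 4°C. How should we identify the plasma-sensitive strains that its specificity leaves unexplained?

Your decision depends on a list of rejects, and a rigid standard fills such lists with unrecognised positives. Here, 50% inhibition would be the familiar pose, and each partly neutralized strain a discarded model. The unexplained list would swell, and you might spend the vial chasing a specificity that isn't there.

An antibody can represent the plasma's target while lacking an IC50 on most strains. Ask us for free-plateau fits and absolute IC20 values, the concentrations giving 20% inhibition, across the panel. We will check that an irrelevant antibody produces none and that weak neutralizers gain no false breadth. Overlapping calls and a strong negative correlation with plasma ID50 would favour one shared specificity. List as unexplained only those plasma-sensitive strains that remain resistant at the validated threshold.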